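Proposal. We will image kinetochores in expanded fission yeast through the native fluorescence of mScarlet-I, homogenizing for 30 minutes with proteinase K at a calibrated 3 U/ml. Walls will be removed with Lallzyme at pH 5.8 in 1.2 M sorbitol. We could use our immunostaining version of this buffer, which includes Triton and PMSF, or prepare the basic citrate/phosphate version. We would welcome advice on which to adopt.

Review. Many readers will ask whether a red protein can survive expansion at all, but you have chosen mScarlet-I, which survives this kind of gentle processing where mCherry does not.

My concern is that the choice of buffer changes what an unpurified enzyme does ahead of a step pared to its minimum. Such preparations carry activities besides the advertised one. If one of them does some of a later step's work, blocking it effectively lowers that step's dose, although the written amount stays the same.

Lallzyme carries a weak protease, and at your proteinase K dose it probably provides part of the necessary homogenization. With the PMSF buffer, expect cells that fail to swell fully or that swell out of shape. Kinetochores would remain crowded together, and their spacing would be unreliable. The evidence is qualitative and from a single laboratory, but it concerns the very dose that you propose.

Please adopt the basic buffer. Digest about 6 OD units of cells in 1 ml with 100 mg/ml Lallzyme for two hours at 30°C, confirming the amount for your lot. Leaving the protease active should cost little fluorescence provided that the cells have met no detergent. For further protection, add 0.05% fresh glutathione when polymerizing the gel, and accept a preparation only when cells and nuclei have both enlarged about fivefold.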